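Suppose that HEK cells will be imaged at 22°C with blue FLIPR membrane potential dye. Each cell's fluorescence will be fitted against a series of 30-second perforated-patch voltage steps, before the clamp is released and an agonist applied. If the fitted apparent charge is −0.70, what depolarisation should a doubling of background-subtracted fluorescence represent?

Any calibration takes its horizontal axis as given, and if that axis rests on a false assumption, the slope conceals the fault. In a similar way, assuming that a molecule stays still during an atomic force scan turns its motion into wrongly fitted conformations.

For this dye, the danger arises when voltages are calculated from K⁺ concentrations. Assumed permeabilities can raise the charge's magnitude to 1 or more and understate responses. Nernst voltages without K⁺ dominance can lower it well below 0.6 and overstate them.

In this experiment the amplifier sets the voltages, so no assumption about permeability enters. Use the fitted charge directly: ΔV = (25.4 mV/0.70) × ln 2, a depolarisation of about 25 mV.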